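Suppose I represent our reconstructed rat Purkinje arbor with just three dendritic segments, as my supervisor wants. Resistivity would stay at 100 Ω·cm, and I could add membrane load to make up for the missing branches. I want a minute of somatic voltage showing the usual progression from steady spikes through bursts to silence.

I'd lose the steady spikes with that shortened arbor, even with the load. What restores them is a long, narrow, excitable link after the soma, together with refitted potassium accumulation. The usual starting size, 400 µm by 3 µm in diameter, assumes 250 Ω·cm, so I must tune length at 100, updating the membrane area correction each time. Absent steady spiking means lengthening, whereas absent bursts mean searching in either direction. I'll build that five-compartment version, match every mode, and then adjust accumulation until steady spiking lasts as long as in the reconstruction.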